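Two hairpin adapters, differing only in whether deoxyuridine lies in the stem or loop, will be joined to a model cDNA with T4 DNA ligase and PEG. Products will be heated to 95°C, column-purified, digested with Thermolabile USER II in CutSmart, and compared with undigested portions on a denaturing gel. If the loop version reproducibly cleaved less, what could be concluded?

Model answer: Weak cleavage downstream of another reaction might reflect the surroundings instead of the substrate, as when small solutes in plasma depress its digestion by a protease. USER II itself opens only about 10% of product left in a heated ligation, probably because of carryover, compared with about 86% after cleanup.

Such interference requires the old mixture to be present during digestion. Here the column has removed it, and both products meet the enzyme in the same fresh buffer. The undigested portions also account for differences in ligation yield. The result can be read at face value: the loop position is cleaved less efficiently, so choose the stem adapter.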